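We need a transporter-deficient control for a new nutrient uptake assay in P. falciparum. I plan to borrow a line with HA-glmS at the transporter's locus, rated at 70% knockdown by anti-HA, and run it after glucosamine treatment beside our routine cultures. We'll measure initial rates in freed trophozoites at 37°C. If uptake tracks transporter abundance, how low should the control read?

You are carrying a percentage from one reference to another. That works only if the references are equal, and an engineered stock can differ from its ancestor before any treatment.

The 70% refers to the borrowed line untreated. With an ordinary starting level, expect about 30% of normal uptake. With a start 2.5 times higher, expect about 75%, and you might discard a sound assay as insensitive.

Simply inserting HA-glmS can produce an increase of that order. It is unexplained, and I can't say whether your transporter moves up, down or neither. Ask for the unmodified parent too. Measure uptake and transporter abundance in both lines, with and without glucosamine and at the same stage, using targeted mass spectrometry or an antibody to the transporter itself. Take your expected reading from the protein in the treated tagged line divided by that in the untreated parent.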